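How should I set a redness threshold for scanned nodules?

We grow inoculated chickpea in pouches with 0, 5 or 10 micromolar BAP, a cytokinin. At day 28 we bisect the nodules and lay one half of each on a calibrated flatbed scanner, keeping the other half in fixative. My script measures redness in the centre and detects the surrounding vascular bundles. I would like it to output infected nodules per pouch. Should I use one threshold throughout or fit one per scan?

Best answer: Neither threshold would establish infection. At these doses and this age, chickpea can bear BAP-induced pseudonodules with both features your script detects, a pink core and peripheral bundles, despite lacking rhizobia. Their pigment is unidentified, so you cannot treat redness as a leghaemoglobin reading. Any such structures will inflate your BAP groups, however well you calibrate the scanner.

Get the labels from your saved halves, including the reddest. Section next to the cut face, stain in 0.05% toluidine blue (pH 4.4), and examine the central tissue under a microscope. Label a specimen infected if it has large cells with dark purple contents. Label it uninfected if several sections reveal only smaller cells whose interiors stay clear. Wall staining is irrelevant, and rotten specimens get no score. If you subsample, choose randomly within each plant and calculate total structures × infected fraction for that plant.

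Run uninoculated BAP pouches and inoculated solvent pouches as references, plus uninoculated solvent pouches for contamination. The error rate of colour under combined BAP and rhizobia is unknown, so compare your scans with your sections.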